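Cells have to produce a reporter's signal, and a perturbation can alter that production independently of the thing reported. Today's reading concerned hutA, a bacterial gene taken to indicate iron starvation. Losing efflux pumps raises it in rich medium through an envelope stress pathway, while other iron-responsive genes stay level. Anyone watching hutA alone would diagnose a shortage without good evidence.

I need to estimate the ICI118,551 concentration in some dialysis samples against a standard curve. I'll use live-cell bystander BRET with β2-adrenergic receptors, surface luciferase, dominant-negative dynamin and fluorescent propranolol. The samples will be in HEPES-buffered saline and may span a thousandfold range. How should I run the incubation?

I would likewise be inferring one quantity from an output that cells can raise another way. Tracer occupancy is my iron, and surface receptor number is my second input, though the mechanisms are unrelated. Given two hours at room temperature, a little ICI118,551 increases BRET, possibly by sending receptors outward. Dilute samples could therefore look drug-free, or match two concentrations.

I can't rely on the endocytosis block to stop this. Standards and samples will go on ice together for two hours with 300 nM tracer, which restores ordinary competition. I'll read immediately after adding substrate, and interpolate only if the standards descend without overshooting the tracer-only wells.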